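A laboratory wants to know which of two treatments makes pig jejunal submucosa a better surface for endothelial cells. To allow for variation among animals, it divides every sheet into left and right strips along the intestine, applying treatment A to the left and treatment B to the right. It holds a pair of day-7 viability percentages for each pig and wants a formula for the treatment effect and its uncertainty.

Put both treatments on smooth tissue and both on wrinkled tissue from every pig before subtracting anything. The need follows from what makes up a reading:

Viability = animal baseline + region effect + treatment effect in that region + noise

Subtracting paired strips removes the animal baseline. However, the two regions lie side by side, so left minus right can retain the region effect. Averaging more animals shrinks the noise and leaves that bias intact. It can reach tens of points and flip the sign, even with matching DNA, collagen and histology. Pairs from different regions therefore cannot rank A and B.

Repeat by separating the regions at their visible boundary and randomizing pieces within each. Now d = A − B, taken within one animal and region at day 7, cancels both unwanted terms. For each region, report mean(d) ± t × SD(d)/√n, with n animals and n − 1 degrees of freedom. Pool only when the regional answers agree. The bias is not widely characterized, so estimate it locally from smooth minus wrinkled under a single treatment.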